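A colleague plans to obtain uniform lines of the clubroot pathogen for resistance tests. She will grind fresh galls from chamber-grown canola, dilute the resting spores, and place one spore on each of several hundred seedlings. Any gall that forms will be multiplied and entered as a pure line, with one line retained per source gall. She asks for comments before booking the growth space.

Most of those seedlings could stay healthy, and the galls that do form can still be mixed. I would begin with whole host cells. For Alberta strains in galls like hers, one washed cell's spores establish about nine times in ten and usually give a nearly pure isolate, even from a highly mixed parent. The likeliest reason for that purity is that one genotype prevails within a cell, though infection of the seedling might also thin out diversity.

She should free cells with cellulase and pectolyase, rinse intact ones until no stray spores are visible, break each with beads, and inoculate one pot per cell.

Her plan names no region, so a pilot should come first. From a gall mixed at two or more SNP markers, she can set up about ten pots each of single cells, equivalent doses of bulk spores, and single spores, then count infections and genotype the galls. Equally uniform bulk isolates would suggest that dilution is enough.

I recommend booking space for the pilot, screening every line, and retaining several per gall, since their races can differ.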